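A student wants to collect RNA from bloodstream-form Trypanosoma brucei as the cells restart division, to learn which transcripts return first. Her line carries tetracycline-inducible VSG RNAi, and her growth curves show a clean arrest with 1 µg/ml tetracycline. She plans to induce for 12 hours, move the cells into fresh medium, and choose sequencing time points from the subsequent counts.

**What must she settle before choosing time points?**
She needs the lowest dose that arrests fully. Excess inducer can survive washing and prolong knockdown, so her samples might track drug carryover.

**How does she find it?**
She titrates doxycycline around 300 pg/ml, from 0.03 to 3 ng/ml, and takes the lowest concentration matching her usual arrest in every repeat.

**Why choose the more potent drug?**
So little doxycycline washes out well enough for recovery. Tetracycline takes roughly 2 ng/ml and reportedly varies more, though evidence is thin, so she should check consistency across her repeats.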